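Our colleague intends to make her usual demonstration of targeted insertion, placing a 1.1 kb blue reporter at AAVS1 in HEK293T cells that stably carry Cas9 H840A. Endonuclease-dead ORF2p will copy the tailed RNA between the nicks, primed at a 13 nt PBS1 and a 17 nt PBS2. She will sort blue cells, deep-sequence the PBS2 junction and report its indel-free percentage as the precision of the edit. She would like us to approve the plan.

The two ends of these insertions differ in accuracy. With her lengths, PBS2 is almost error-free while roughly every second PBS1 read has an indel, and sorting does not remove them. Her figure would therefore overstate precision. She should extend both sites to 30 nt, which gives about 80% clean PBS1 reads without much change in efficiency. Extending to 50 nt would reduce efficiency. We approve once she adopts 30 nt and reports each junction separately from independently edited pools, repeating that check at any new target because accuracy depends on the locus.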